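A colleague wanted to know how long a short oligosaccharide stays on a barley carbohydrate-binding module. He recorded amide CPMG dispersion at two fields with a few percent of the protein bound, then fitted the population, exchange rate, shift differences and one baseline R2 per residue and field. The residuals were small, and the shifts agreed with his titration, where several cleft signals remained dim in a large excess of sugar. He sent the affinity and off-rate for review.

The fitted population needs checking before either number is used. Dim signals in excess sugar, beyond any remaining free-bound broadening, suggest motion within the complex. Their recovery on warming would support this. Such exchange raises the bound R2, and a model with a single baseline responds by reducing the bound fraction, pB. Binding then looks too weak, although the residuals and shifts look fine. The error can approach an order of magnitude, though that figure comes from peptides binding one domain.

He should extract Kd from the titration and lock pB at [S − √(S² − 4PL)]/(2P), where P and L are total site and sugar concentrations and S = P + L + Kd. He should then run a Bloch-McConnell fit with independent free and bound R2 values. High bound values should coincide with the dim signals, even if χ² barely improves.

Comparing his original Kd with the titration value will show how much this matters here. The revision should list koff = (1 − pB)kex for both treatments.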